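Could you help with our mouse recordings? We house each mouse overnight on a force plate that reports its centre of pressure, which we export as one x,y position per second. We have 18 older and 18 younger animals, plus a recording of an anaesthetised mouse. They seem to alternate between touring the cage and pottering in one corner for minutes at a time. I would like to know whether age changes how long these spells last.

Fit a hidden Markov model with Student's t emissions, one shared covariance and a fixed switching penalty. With Gaussian emissions, a single jolt can count as overwhelming evidence and cut a spell in two, even after a log-like transform. Heavy tails and a shared covariance cap that evidence.

1. From successive velocities, set a reversal flag r = 1 when v₁·v₂ < 0. Skip turning angle, which is unreliable at low speed.
2. Compute speed and acceleration, using |v₂−v₁|/Δt normally and |v₂+v₁|/Δt at reversals. Their correlation can help identify the local state.
3. Transform both by asinh(value/noise), taking the noise from your anaesthetised mouse.
4. Give each state a mean μ and reversal probability p. For the two transformed features x, use P(x,r) ∝ pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/5)^(−7/2), where q = (x−μ)ᵀS⁻¹(x−μ) and S is 3/5 of the covariance C. This is a t distribution with five degrees of freedom.
5. Fix the switching probability at Δt/τ, starting with τ = 86,400 s. This sets an evidence threshold and still allows minute-long spells. Try 300 s for faster changes.
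6. Fit one state, then split it into two copies with slightly different speeds.
7. Run forward-backward and update p, μ and C as posterior-weighted moments. Repeat until convergence, keeping C pooled and transitions fixed.
8. Run one unconstrained pass for separate covariances and transition rates.
9. Shuffle the feature vectors in time and refit. Switching should largely vanish.

Compare ages using common state definitions, but also fit each mouse, since older animals may simply tour more slowly. Vary τ and report it, because durations can shift severalfold. Events lasting a frame or two will be missed.

The evidence for the Gaussian problem is qualitative and comes from worm tracking, so inspect both kinds of fit around a few jolts in your own recordings.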